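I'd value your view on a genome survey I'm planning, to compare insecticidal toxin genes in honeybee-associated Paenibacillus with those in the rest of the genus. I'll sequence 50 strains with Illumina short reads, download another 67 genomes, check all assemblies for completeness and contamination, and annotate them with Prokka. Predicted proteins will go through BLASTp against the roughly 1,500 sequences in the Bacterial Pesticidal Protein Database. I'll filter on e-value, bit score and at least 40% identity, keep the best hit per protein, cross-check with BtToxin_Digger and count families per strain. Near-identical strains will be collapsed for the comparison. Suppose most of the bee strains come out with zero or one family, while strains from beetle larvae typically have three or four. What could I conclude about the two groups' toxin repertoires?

If this comparison turned out wrong despite clean assemblies and agreement between tools, I would look first at the reference set. Your search finds proteins resembling catalogued pesticidal proteins, and that catalogue is dominated by Bacillus thuringiensis and other bacteria studied for controlling caterpillars, beetles and flies. BtToxin_Digger draws on largely the same knowledge, so its agreement cannot reveal what both searches omit.

That gap is likely to fall unevenly on your groups. Beetle pathogens such as Paenibacillus popilliae carry Cry-related proteins that the database represents well. The honeybee pathogen P. larvae has known toxins of other kinds, including the ADP-ribosylating toxins Plx1 and Plx2, which a pesticidal catalogue may omit or match only weakly. A 40% identity cutoff also discards distant members of families that are represented. Missing just two or three families per bee strain would erase your difference, and that is quite plausible here.

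Short reads could also fragment toxin genes near repeats or on plasmids, which core-gene completeness scores would not reveal. However, this would have to remove several families consistently from the bee strains. Unless their assemblies are markedly worse, I would regard it as secondary.

You could conclude that the bee strains have fewer families with close matches to catalogued pesticidal proteins. You could not conclude that they have smaller toxin repertoires or are less insecticidal, and the likelier reading is that the groups carry different repertoires which your search detects unequally. Before comparing totals, run a well-characterised P. larvae genome of a genotype known to carry these toxins through the pipeline and see whether they are recovered. Then add the known Paenibacillus toxins and domain-profile searches for both groups, reporting distant matches as candidates. Also separate bee pathogens from harmless hive associates, in which low counts may be real.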